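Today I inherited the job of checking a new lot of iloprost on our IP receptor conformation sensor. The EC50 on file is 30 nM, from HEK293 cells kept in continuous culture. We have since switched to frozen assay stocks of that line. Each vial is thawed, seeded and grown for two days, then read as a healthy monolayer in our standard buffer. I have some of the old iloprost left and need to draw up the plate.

The freezing gives me a moment's pause, since freezing and thawing is also a way to make membrane fragments. In fragments, prostanoid receptors can bind ligands more weakly, and a first experiment should leave room for a 10- to 30-fold rise in EC50, although IP may move less. The evidence is not consistent between groups, so that allowance always needs checking with whole cells in parallel.

But these vials get two days of growth, and what goes into the reader is a living monolayer. The receptors sit in intact cells, as they did for the value on file. There is no disruption to allow for, so 30 nM stays at the centre.

I'll make nine half-log dilutions of each lot, from 0.3 nM to 3 µM, and put both series on one plate with vehicle controls. After subtracting vehicle, I'll fit the midpoint and maximum for each lot. If they agree within our normal repeatability over independent runs, I'll release the new lot for use.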